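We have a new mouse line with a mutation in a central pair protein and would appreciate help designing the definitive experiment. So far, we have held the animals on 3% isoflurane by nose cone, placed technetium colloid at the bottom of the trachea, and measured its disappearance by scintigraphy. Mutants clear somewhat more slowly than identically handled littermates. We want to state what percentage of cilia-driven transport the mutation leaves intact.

The nose cone tells me that your mice were breathing during the scan. Expiratory airflow moves mucus even without coughing, and can bring an animal with wholly immotile cilia to roughly 80% of control clearance. Your modest deficit could therefore conceal complete failure. Identical handling does not protect you, because isoflurane slows breathing, which mainly affects animals that rely on airflow. Subtracting an immotile strain's live rate also fails, as the two mechanisms are not additive.

I would run it this way.

1. Euthanize mutants and littermates with a ketamine/xylazine overdose before any tracer goes in. This is the change that matters most. Leave the airways intact, verify death, and continue immediately on a consistent schedule.
2. Maintain each mouse level at 37°C until the scan ends.
3. Insert subcutaneous radioactive markers for alignment. Slowly deliver about 150 nL of technetium-99m sulfur colloid, about 10 µCi, near the bifurcation.
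4. Start a 15-minute acquisition within about 30 seconds, excluding the stomach.
5. Plot 100 × (1 − remaining counts/initial counts) against time. Fit the initial rise, generally five minutes, letting the littermate curves set the window.
6. Report 100 × mutant slope/littermate slope, using only euthanized animals.

Not every laboratory finds the same pattern, so begin with a pilot, which will also supply the variance for your sample size. Known immotile mice should barely clear anything. Littermates should remain near their live rate, typically 8–11% per minute depending on the site. If they fall well short, investigate temperature, timing and damage from the cannula.

Keep a separate live cohort only if you also want total clearance or airflow compensation, and then standardize anesthetic and posture and log each breathing rate. Describe your percentage as proximal airway transport, since its proportionality to partial ciliary function and its relevance to distal airways are unproven.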